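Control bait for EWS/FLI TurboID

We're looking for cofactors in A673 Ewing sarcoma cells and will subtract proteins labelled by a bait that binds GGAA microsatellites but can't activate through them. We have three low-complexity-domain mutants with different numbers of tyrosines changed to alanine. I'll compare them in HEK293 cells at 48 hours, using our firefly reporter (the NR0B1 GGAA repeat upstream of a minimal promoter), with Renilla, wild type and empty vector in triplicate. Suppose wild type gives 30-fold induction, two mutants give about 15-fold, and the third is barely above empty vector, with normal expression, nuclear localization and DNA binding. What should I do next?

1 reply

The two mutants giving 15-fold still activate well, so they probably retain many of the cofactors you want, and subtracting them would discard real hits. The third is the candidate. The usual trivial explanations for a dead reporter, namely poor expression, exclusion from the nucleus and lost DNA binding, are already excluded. But does failing on a lone repeat mean failing at a real gene? Your reporter asks whether the repeat is enough with only a minimal promoter beside it. At native genes other factors bind nearby and might support a weakened domain. That leaves the question open, and reasoning can't say how it falls. Experiments have found, on thin evidence, that a tyrosine mutant can look nearly dead on the isolated repeat yet match wild type on the native NR0B1 promoter, and still activate some endogenous targets. The cause is unproven. Such a bait risks labelling the very cofactors you want, which the subtraction would then erase.

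Before any proteomics, I would test the third mutant by knockdown and rescue in A673. Deplete endogenous EWS/FLI through its 3′ UTR, then express the wild-type or mutant TurboID fusion at matched levels, alongside empty vector. Measure a broad panel of microsatellite-driven transcripts, including NR0B1, since rescue can differ between genes. Adopt the mutant only if it stays with empty vector while wild type restores them, and label in that same depleted background.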